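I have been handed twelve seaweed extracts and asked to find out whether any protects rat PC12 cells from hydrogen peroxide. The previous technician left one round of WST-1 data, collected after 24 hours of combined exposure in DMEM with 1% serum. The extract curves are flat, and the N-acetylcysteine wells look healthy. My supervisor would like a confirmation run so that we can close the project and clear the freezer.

I should run the confirmation in Neurobasal as well as DMEM. In SH-SY5Y cells, low-serum DMEM can leave a real protectant looking inert while N-acetylcysteine still rescues. An identical repeat could simply reproduce such a miss. The evidence covers only carnosic acid, without a known cause, so I must find out whether it carries over to PC12.

A day ahead, I will put half the plates into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum, after checking that my cells tolerate it. Each medium needs its own extract toxicity curves and peroxide titration, including equally damaging doses.

Extracts will go in with the peroxide for 24 hours, in fine dilution steps, beside 1 mM N-acetylcysteine and 5 µM carnosic acid. I will read LDH too, and use cell-free blanks because the extracts are colored.

My measure in each medium is 100 × (extract with peroxide − peroxide alone) / (vehicle − peroxide alone). I want confidence intervals and an extract-by-medium interaction test. Until then, the samples stay in the freezer.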